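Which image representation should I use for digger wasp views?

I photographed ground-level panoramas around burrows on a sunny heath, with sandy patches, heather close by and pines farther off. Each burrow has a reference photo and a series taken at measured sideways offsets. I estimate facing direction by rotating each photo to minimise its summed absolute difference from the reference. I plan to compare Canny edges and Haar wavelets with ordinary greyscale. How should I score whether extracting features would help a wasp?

Accepted answer: First set the sky to zero in both the reference and offset photos, keep all other grey values, and make that your main pixel baseline.

On a sunny heath, mismatches between sky and heather are likely to dominate the raw sum. The compass then lines up nearby bushes, whose bearings change fastest as you move. Canny and Haar details already return zeros for uniform sky, so your planned comparison mixes feature extraction with sky removal. Removing sky alone can lift pixels from about worst to equal with edges and better than wavelets at 1°/px.

Here is the whole procedure.

1. Make the mask by thresholding the greyscale images, guided by their histograms. Overlay it on the photos, because sunlit sand could be mistaken for sky.
2. Apply the zeros and confirm that the skyline contrast actually falls. Zero is a convenient value and has not been optimised. Keep raw greyscale as an extra condition.
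3. Produce every representation at 0.5, 1, 2 and 4°/px. Begin with magnitudes of first-level vertical Haar details, and try horizontal details for the coarse images.
4. Call any heading error above 22.5° a failure, and report the offset at which 10% of locations fail. See whether other error cutoffs give the same order.
5. Repeat with 5° and 10° of pitch and of roll, then with something blocking part of the view.

You can say that features help only where they beat the masked pixels. For wavelets, look at 0.5°/px, where distant vegetation can supply strong, stable fine detail. Downsampling blurs that away. Summing coefficient magnitudes down each column will show whether the pines or the heather carry the weight.

Wavelets may cope best with strong pitch. Masked pixels tend to tolerate roll but suffer from obstruction, while edges tolerate obstruction but can lose most of their range under slight pitch at coarse resolution. These expectations rest on limited simulation, so remeasure them for your heath, and again for dark skies or whole routes.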